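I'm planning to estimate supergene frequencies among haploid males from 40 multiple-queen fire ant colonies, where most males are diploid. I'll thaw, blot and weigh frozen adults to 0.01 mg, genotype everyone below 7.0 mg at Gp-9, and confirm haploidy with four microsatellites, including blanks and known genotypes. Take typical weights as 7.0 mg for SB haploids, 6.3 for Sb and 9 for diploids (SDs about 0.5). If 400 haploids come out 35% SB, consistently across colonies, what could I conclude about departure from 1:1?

Let's start with equal numbers, say 1,000 SB and 1,000 Sb haploids, and follow them to the final count. We freeze, thaw and blot them, which may shift weights slightly, but we'll take the stated weights as what the balance reads. Then we divide them at 7.0 mg, and everyone heavier is left behind.

For SB males, that cutoff sits exactly at the mean, so we keep half, or 500. For Sb males, it sits 0.7 mg above the mean, which is 1.4 standard deviations, so we keep about 92%, or 920. Our tubes now contain 500 SB out of 1,420, which is 35%. We have produced the entire result from a perfect 1:1 population.

Could diploids slip in and alter that? Their mean is four standard deviations above the cutoff, so only about three in 100,000 get through, and the microsatellites should catch nearly all of those. That is negligible. The blanks and known genotypes then confirm that we typed the selected males correctly, but cannot tell us about those we never typed. Consistency across colonies is no reassurance either, because we applied the same filter to each.

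Now we run it backwards. Our 400 males comprise 140 SB and 260 Sb. Dividing by the fractions retained gives about 280 SB and 283 Sb before weighing.

So we could not conclude that there is any departure from 1:1. A naive binomial test would be highly significant, but 35% is just what equal frequencies predict with this cutoff. To measure the ratio directly, we should genotype a random sample regardless of weight, or go back to the heavier males and raise the cutoff to about 8.5 mg. That keeps over 99.8% of both haploid types and admits about 16% of diploids, which we then remove by genotype.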